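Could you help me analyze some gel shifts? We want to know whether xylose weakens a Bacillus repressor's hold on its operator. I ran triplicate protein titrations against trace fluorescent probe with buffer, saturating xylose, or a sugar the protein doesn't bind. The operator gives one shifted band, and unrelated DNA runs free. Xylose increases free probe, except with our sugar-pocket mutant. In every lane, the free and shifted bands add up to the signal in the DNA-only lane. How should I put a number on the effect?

You can fit these gels in the usual way. Free probe misleads when protein drags DNA into aggregates and the ligand prevents that, something a pocket mutant cannot rule out. In that case, signal sits in the wells or goes missing. Your two bands account for all the input, so whatever the free band gains has come from the soluble complex, and your unrelated DNA shows that this complex is specific.

1. Subtract background and calculate fraction bound as shifted/(shifted + free) for each lane.

2. Fit each titration to fraction bound = P/(Kd + P), where P is protein concentration. This assumes that probe is well below Kd. If the curves are clearly sigmoidal on a linear axis, use a cooperative model.

3. Divide Kd with xylose by Kd with buffer, estimating uncertainty from your replicates. Do the same for the nonbinding sugar.

If xylose raises Kd clearly beyond both that uncertainty and the control sugar's effect, report weakened operator binding. The mutant then supports the conclusion that xylose acts through its pocket.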